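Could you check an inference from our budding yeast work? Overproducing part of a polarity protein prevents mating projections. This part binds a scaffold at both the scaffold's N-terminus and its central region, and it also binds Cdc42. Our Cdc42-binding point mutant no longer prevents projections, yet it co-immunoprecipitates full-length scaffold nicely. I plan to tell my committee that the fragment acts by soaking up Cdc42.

One scaffold contact could sustain that band after your mutation has broken the other. Repeat the co-IP with scaffold lacking the N-terminus and scaffold lacking the central region, beside the full-length protein. Compare the same wild-type and mutant fragments you used to score projections, at similar expression. If either deletion binds the wild type but not the mutant, tell your committee that inhibition may require Cdc42 binding, a scaffold contact, or both. Implicate Cdc42 specifically only if each contact survives alone. For now, you have shown that the residue matters.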